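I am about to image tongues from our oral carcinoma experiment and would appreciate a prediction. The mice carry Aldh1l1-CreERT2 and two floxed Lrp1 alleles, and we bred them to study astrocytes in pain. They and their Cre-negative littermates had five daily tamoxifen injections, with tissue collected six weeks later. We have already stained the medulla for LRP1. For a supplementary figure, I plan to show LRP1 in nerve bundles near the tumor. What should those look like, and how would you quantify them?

Expect the bundles to be dimmer in your Cre-positive mice. It is natural to think that an astrocyte line leaves them alone, but Aldh1l1 also appears in S100-positive Schwann cells in tumor-bearing tongue, and this driver can significantly reduce a floxed protein in tongue nerves. Schwann cells make LRP1, so do not build the figure around those nerves being untouched. The direction rests on staining for only one floxed protein, and you will have to measure the size yourself.

Start by labeling your own tongue sections for Aldh1l1 and S100. Overlap shows that deletion is plausible. A Cre reporter is more direct, so if you can obtain one, induce it on the same schedule and divide the number of reporter-positive, SOX10-positive nerve cells by all SOX10-positive nerve cells.

Then use control sections to see how much LRP1 belongs to glia. Whatever lies in axons, vessels or macrophages should remain. You can estimate the surviving fraction as 1 − f × r × (1 − 2^(−t/h)). Enter the Schwann cell share for f, the proportion losing both alleles for r, the interval since deletion for t and the protein half-life for h. With illustrative values of 0.6 for f, 0.5 for r and complete turnover, you would retain 70%.

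For quantification, find the nerves with beta III tubulin while the LRP1 channel is hidden, or you will miss those that lost the most. Subtract background, measure LRP1 in the glial area, and compare genotypes with a single average from each mouse.

Should the groups look alike, use the medulla to confirm that tamoxifen worked, then assay nerve for recombination. Lingering protein can conceal a deleted gene.

Finally, word the pain conclusions broadly. Schwann cells, trigeminal satellite glia and astrocytes are all candidates, and hepatic LRP1 may be affected too. Separating them takes another driver or a locally restricted deletion.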